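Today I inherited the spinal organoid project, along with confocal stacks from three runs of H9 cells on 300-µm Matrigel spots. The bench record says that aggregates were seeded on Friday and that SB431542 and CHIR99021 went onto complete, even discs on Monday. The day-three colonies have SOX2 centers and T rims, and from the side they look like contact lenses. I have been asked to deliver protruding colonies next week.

Stacks like these typically arise when islands fill before induction. Confinement still arranges SOX2 inside and T outside, but confluent colonies mostly rise as domes, so I cannot take the markers as proof of good timing.

I will drop the weekend wait, feed the morning after seeding, and inspect that afternoon. Once most spots are at least about half covered, with matrix still visible, I will start three days of 10 µM SB431542 and 3 µM CHIR99021, changed daily. Full spots mean reseeding with fewer cells. I will judge success from side views.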